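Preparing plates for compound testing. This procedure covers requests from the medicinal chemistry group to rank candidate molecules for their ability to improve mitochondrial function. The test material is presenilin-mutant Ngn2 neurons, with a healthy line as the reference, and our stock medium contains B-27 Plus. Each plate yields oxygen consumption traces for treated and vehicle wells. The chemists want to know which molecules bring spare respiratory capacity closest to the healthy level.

A quick run in stock medium could dismiss useful compounds, because its antioxidants may leave the mutants with no visible deficit to rescue.

1. On day 5, withdraw doxycycline and transfer both lines to medium made with 2% B-27 minus antioxidants, renewing it every three days. Rank compounds in this condition, since it removes much of the protection that probably hides the defect.

2. Schedule Ngn2-only plates for day 20, as earlier readings may miss the deficit. Day 12 can suffice with co-induced miR-9/9* and miR-124. Avoid constructs carrying Bcl-xL, which could also mask stress.

3. Before dosing, pilot vehicle wells with and without the supplement's antioxidants on both days. The evidence is thin and varies between labs, so proceed only if your lines separate.

4. Subtract the rotenone and antimycin A rate to remove non-mitochondrial consumption, then score maximal divided by basal respiration.

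5. Count nuclei and check maturation, because death or delay can distort rankings. If reference neurons deteriorate, shorten antioxidant withdrawal equally for both lines.

6. Label hits as rescue under reduced antioxidant support, since that is what was tested.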